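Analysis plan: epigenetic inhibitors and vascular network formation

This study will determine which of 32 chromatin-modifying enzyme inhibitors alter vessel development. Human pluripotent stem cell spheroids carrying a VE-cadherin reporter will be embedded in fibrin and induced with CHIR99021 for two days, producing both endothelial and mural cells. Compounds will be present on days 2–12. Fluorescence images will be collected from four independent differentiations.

Every inhibitor will be evaluated in basal medium and in medium containing 50 ng/mL VEGF plus 20 ng/mL FGF2, with both conditions and their vehicle controls on the same plate. Both will be retained even if control endpoints match. Supplements promote outward sprouting over assembly within spheroids with little change in final network size, and a compound can prevent vessels in only one condition. A single medium would therefore risk false negatives.

The primary effect will be day 12 vessel area divided by mean vehicle area for the same plate and medium. Branch count and mean length will be handled likewise. Sheets, rounded cells and absent endothelium will be recorded separately.

A hit must exceed a threshold, derived from that medium's control variability, in either medium. Medium dependence will be tested using the model response = compound + medium + compound × medium, with differentiation as a block.

Because support across cell lines is limited, screening will begin only after a pilot confirms networks in both media and greater day 6 sprouting with supplements.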